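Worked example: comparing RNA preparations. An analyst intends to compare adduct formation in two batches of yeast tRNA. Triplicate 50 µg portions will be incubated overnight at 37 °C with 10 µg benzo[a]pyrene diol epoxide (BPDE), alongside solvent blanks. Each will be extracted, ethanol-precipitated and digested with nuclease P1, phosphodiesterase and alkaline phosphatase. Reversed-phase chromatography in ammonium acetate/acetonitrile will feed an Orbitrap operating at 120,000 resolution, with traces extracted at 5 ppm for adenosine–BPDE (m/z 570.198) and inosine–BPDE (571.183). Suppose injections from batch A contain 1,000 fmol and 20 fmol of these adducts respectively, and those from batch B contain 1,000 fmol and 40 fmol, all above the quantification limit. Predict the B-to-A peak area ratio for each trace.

Narrow-window extraction works best on small molecules whose neighbouring ions are resolved before their masses are assigned. Do our bulkier adducts still meet that condition?

Adenosine–BPDE has thirty carbons, so its carbon-13 peak is about a third of the main peak, equivalent to roughly 320 fmol. If that entered the inosine trace with similar response, we would compare 360 with 340 and lose the twofold difference. But it lies at m/z 571.202, about 0.019 or 33 ppm above our target, while our window extends only 0.003 either side. Orbitrap resolution is usually quoted at m/z 200 and falls to roughly 70,000 here, giving peaks about 0.008 wide. We therefore have more than two peak widths of separation, enough even with coelution. The nitrogen-15 peak is closer, about 0.013 away, but represents only about 18 fmol and is also adequately separated.

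The digestion is familiar from DNA adduct work and relies on releasing nucleosides without altering them. Folded, modified tRNA could digest incompletely, and contaminating deaminase could in principle generate inosine adducts. However, our amounts are those actually injected, so neither process can change this prediction. Each ratio also compares the same compound in very similar digests, so its response factor cancels.

We should get a B-to-A area ratio of about 1.0 for adenosine–BPDE at m/z 570.198 and about 2.0 for inosine–BPDE at m/z 571.183.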